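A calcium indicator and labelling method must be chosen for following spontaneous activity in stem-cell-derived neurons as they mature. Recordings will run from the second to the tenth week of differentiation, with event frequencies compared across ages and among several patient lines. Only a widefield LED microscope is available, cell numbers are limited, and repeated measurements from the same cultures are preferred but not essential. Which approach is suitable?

I would use lentiviral GCaMP6s under the human synapsin promoter. It works well on a widefield microscope with standard GFP filters, and stable expression lets you follow the same wells throughout, saving cells. jGCaMP8s is a good choice if you want faster, more sensitive detection, provided it expresses well in your cells. With either indicator, weak expression can hide small events in noise and lower the apparent frequency.

- Transduce at final plating, ideally at least a week before recording. Use one virus lot for all lines, piloting multiplicities of about 1 to 5 and choosing the lowest at which detected event frequency levels off and cells stay healthy.
- Record for five minutes at 10 to 20 frames per second, at 37°C and low LED power. Keep the medium and time since feeding constant.
- Subtract local background, exclude cells with filled nuclei, and report the active fraction alongside event frequency. Aim for three independent differentiations per line.

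The main risk is that synapsin expression is weak early and rises with maturation, so improved detection can masquerade as increased activity. Pilot week two first, and switch to EF1α if it is too dim, confirming neuronal identity by staining afterwards. Plot frequency against baseline brightness within each line and age to see whether dim cells appear quieter. Check the age trend in a few untransduced sister wells with Cal-520 AM at early and late time points, which also helps reveal effects of prolonged GCaMP expression.

If early expression remains inadequate, use Cal-520 AM throughout, at about 2 to 5 µM for 30 to 45 minutes, with separate 384-well cultures for each age.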